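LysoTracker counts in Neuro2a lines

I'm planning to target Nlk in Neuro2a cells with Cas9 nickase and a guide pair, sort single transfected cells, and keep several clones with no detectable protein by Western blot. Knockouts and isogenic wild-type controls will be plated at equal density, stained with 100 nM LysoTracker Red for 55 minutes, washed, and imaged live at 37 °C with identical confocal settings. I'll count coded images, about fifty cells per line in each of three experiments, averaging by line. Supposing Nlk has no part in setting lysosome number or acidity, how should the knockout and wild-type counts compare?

Let's follow the cells through the procedure and ask whether anything besides Nlk could separate the groups. Transfection and sorting stress cells and can disturb lysosomes, but we then grow them for weeks, so those acute effects should be gone. Paired nicking also makes a shared off-target mutation unlikely across several clones.

Cloning leaves a more lasting mark. Neuro2a cells vary in size, shape and differentiation, so one clone could differ noticeably from the parent in puncta per cell. With a single knockout, that could mislead us. With several independent clones averaged by line, we should mostly see scatter without a consistent direction. Ideally our isogenic controls are several clones taken through the same transfection and sort, so that any selection for good growth from a single cell is shared too.

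Next we have the dye. LysoTracker is a weak base, so prolonged loading can raise lysosomal pH, and it can leak out after washing or bleach under the laser. However, 100 nM for 55 minutes is within ordinary use, and both genotypes receive the same treatment. To create a difference, these effects would have to act unequally, and under our assumption we have no particular reason to expect that. Keeping the interval from wash to imaging constant, in the same warm, buffered medium, covers the practical concern.

So we expect knockout and wild-type counts to be about the same, with a ratio near one and individual clones scattered on either side. Nothing in these steps should by itself push the knockouts consistently up or down. One outlying clone would suggest clonal variation, whereas a shift shared across the knockouts and reversed by restoring Nlk would make us question the starting assumption.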